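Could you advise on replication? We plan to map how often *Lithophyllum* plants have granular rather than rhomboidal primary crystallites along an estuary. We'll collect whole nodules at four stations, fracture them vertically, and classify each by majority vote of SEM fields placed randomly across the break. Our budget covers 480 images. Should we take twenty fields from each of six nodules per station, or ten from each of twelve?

Before dividing the images, consider what the vote measures. Random placement weights each part of a specimen by its area. If the largest part displays a trait badly, extra sampling only makes you more certain of the wrong answer.

Most of your fracture will be perithallus, whose primary crystallites can appear as irregular granules even in a plant that has good rhomboidal plates. The clearest plates tend to lie in the thin hypothallus, which would be outvoted. Either design could therefore overstate the frequency of granular plants.

This rests on limited qualitative observations, and not every lab finds it, so first spend about forty images comparing both tissues in one nodule from each station. Use the agreement among hypothallial cells to set your replication. If they agree well, favour more nodules with several cells each.

For classification, replace the random fields with hypothallial ones. Allow time to locate the layer on the substrate, or a secondary hypothallus spreading over a buried conceptacle near its pore canal. Between adjacent filaments, inspect the outermost wall layer face-on for rhomboids about 0.3–0.4 µm across. If a nodule has no hypothallus, try epithallial and meristem side walls. If those give only irregular grains, count it as undetermined and keep it out of the granular total.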